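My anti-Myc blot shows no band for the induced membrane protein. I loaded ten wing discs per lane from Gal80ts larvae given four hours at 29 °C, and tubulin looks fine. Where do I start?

Start with a longer induction. Expression can begin within about two hours, but at first only in scattered cells, so four hours probably gives too little protein for a blot. Try 24 hours at 29 °C with 20 to 30 discs per lane.

Next, avoid boiling, which aggregates many membrane proteins while leaving tubulin fine. Lyse directly in SDS sample buffer with DTT and protease inhibitors, and warm at 37 °C for 30 minutes. Transfer the stacking gel too, to catch aggregates.

Run four and 24 hours side by side, with a known Myc-tagged lysate, and stain a few induced discs for Myc. Take full-depth stacks at high magnification, since early protein may still be in the ER around the nucleus. A blank positive control points to the antibody or detection. Sparse staining without a band suggests too little protein, while strong, widespread staining points to extraction or transfer. If only the control works, check the genotype and whether the tag is cleaved off with a signal peptide.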